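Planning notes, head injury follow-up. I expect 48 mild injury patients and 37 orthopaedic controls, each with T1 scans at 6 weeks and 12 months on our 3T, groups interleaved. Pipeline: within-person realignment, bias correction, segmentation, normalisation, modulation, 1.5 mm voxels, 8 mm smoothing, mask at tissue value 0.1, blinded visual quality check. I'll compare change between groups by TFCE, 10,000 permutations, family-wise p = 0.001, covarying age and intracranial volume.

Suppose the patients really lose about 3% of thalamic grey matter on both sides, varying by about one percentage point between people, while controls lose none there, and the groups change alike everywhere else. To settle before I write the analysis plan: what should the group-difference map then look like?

Voxel-based morphometry was developed on structurally ordinary brains, and it relies on normal tissue contrast and anatomy that can be matched to a template. Large contusions or grossly enlarged ventricles break those assumptions, but mild injury at six weeks and beyond usually preserves them. The thalamus is a partial exception because its heavily myelinated lateral portion segments partly as white matter. That should weaken the signal laterally without erasing it medially.

The 0.1 mask admits border voxels where small misalignments can mimic change. To create a false group difference, however, those errors would have to differ systematically between groups. With one scanner, interleaving and within-person realignment, they should mostly add noise.

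Sensitivity looks adequate. Allowing roughly 1.5 percentage points of measurement error in each person's change, a 3% difference between 48 and 37 people gives a regional t of roughly 8. Individual voxels will be noisier, but TFCE favours such a coherent effect.

The map should therefore show two roughly symmetrical thalamic clusters of greater loss in patients, probably strongest medially and possibly merging across the midline. Smoothing may carry them a few millimetres beyond the anatomical borders, and little or nothing should survive correction elsewhere.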